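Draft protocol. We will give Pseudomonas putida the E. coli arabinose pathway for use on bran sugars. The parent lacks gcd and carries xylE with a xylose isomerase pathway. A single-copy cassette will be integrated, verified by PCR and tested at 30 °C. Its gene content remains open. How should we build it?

Comments. The open choice sets how hard an imported process is driven, and stronger drive can disrupt the cells that must respond. Heat-triggered DNA replication in fly glands starts less promptly after 37 °C than after 35 °C, probably because the hotter pulse stalls transcription for longer.

Adding the transporter AraE could similarly delay growth and make sound enzymes look inadequate. In XylE-equipped P. taiwanensis, one natively controlled copy can be harmful, probably through overexpression, while araCBAD suffices. Results elsewhere are mixed, so test this suspicion in your species.

1. Integrate araCBAD with its divergent promoters, making araE a separate variant.
2. Record lag and rate for independent clones on arabinose and glucose for up to a week.
3. Sequence isolates from late cultures before raising expression.
4. If the minimal cassette fails, try graded, weak transporter expression.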